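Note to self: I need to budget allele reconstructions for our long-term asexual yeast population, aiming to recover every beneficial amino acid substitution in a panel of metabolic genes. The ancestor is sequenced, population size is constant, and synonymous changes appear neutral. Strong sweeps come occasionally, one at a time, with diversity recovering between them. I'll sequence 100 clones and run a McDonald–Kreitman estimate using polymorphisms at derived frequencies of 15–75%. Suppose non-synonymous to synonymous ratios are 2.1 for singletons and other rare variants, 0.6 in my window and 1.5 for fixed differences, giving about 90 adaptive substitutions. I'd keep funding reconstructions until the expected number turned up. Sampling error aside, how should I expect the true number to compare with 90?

Your estimate comes from one minus 0.6 divided by 1.5, which makes 60% of amino acid substitutions adaptive. That implies about 150 non-synonymous and 100 synonymous fixations, with 60 of the former written off as passengers. What the calculation detects is any excess of amino acid changes among fixations relative to your window, whatever put them there.

Selection on synonymous sites and changing population size could distort that comparison, but your facts argue against both. The sequenced ancestor removes most doubt about which allele is derived. Beneficial variants inside the window would push the estimate down, but strong, occasional sweeps should cross it quickly, so they should contribute little to a sample taken between sweeps.

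The drop from 2.1 among rare variants to 0.6 in the window is more telling. It suggests many harmful amino acid changes that selection normally keeps rare. Excluding them makes sense with recombination, where they seldom fix. In your asexual population, however, a strong beneficial mutation fixes the entire genome in which it arose, including any mildly harmful variants that cell happened to carry. Those variants skip the slow filtering that produced your 0.6.

Recovery of diversity does not remove this problem, because it restocks the passengers for the next sweep. Badly damaged backgrounds will still lose, so I would not substitute 2.1 as the baseline. But the passenger ratio should exceed 0.6, and your calculation credits that whole difference to adaptation. Purely as an illustration, a passenger ratio of 1.0 would leave only 50 beneficial substitutions.

Expect the true number to be below 90, possibly far below, and do not fund reconstructions until 90 turn up. Budget instead around the number of sweeps, estimated from archived samples if you have them, allowing about one driver per sweep and remembering that some will lie outside your panel. I am fairly confident of the direction, but these ratios cannot determine the size.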